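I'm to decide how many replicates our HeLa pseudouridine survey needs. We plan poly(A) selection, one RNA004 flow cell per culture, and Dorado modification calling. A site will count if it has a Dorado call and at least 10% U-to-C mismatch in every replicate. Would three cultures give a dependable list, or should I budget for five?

Before counting cultures, I notice that one criterion is a reading error inherited from an earlier method. Better readers make fewer errors, so such evidence can fade while its target remains.

Here the error is RNA002's U-to-C miscall. On RNA004, even fully modified sites can show only a few percent mismatch. Five cultures would just give real sites more chances to fail.

I'll budget for three, plus unmodified in vitro transcribed RNA processed identically. I won't require mismatch or count C calls as modified. At non-variant sites with at least 20 reference-matching, classified reads, I'll take Dorado's modified fraction, subtract the control's false-positive rate for the same 9-mer, and keep those reaching 20%. High confidence will need independent support, such as HeLa chemical mapping, since replicates share systematic errors. Other labs' results are mixed, so I'll first check both signals on matched modified and unmodified oligonucleotides.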